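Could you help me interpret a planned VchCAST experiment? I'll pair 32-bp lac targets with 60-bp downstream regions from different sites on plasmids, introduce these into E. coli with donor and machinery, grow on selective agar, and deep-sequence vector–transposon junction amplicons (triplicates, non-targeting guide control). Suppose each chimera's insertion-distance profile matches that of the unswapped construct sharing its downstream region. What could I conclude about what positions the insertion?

I start with the distances. VchCAST usually inserts roughly 47–51 bp beyond the target, so a 60-bp swap includes the insertion window and its 5-bp duplication, with about 10 bp to spare. Cascade covers the 32-bp target, while the transposase acts on the swapped DNA, so the design separates the two.

Could plasmid replication or transcription mislead me? Either might change efficiency severalfold, but to fake this result it would have to shift insertions by single bases according to the downstream sequence, in otherwise matched backbones. That seems unlikely.

I also wonder whether targets run out during overnight growth. Even if they do, target immunity largely limits each plasmid copy to one insertion, so saturation preserves the initial site choice. Junction amplicons differing by roughly 5 bp in 200 should amplify almost equally.

Provided the parental profiles differ from one another, I would conclude that the downstream sequence determines the precise insertion position, within an approximate window measured from the Cascade-bound target. The identity of the 32-bp target contributes little to that fine choice. Local sequence preference by TnsB is the likeliest explanation, although the swaps identify neither the protein nor the bases responsible. Randomizing the insertion window would locate those bases.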